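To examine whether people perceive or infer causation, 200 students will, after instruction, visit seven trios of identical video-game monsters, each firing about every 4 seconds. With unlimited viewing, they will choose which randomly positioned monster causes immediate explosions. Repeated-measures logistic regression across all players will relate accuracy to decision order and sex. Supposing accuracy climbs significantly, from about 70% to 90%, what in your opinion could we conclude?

You could conclude that identifying an immediate cause in this setting improves substantially with experience. Players start well above the chance level of 33%, but the cause is not simply obvious to everyone from the outset. That counts against a wholly automatic, practice-independent perception of causation in this task, and fits a contribution from learning or inference.

A group curve can conceal very different individuals, so it is worth asking whether a few confused players could produce the climb while everyone else is perfect throughout. The numbers rule that out. Going from 70% to 90% means about 60 wrong choices at the first trio and 20 at the last, a net gain of 40 players. Moreover, someone guessing is right a third of the time. If players either knew the answer or guessed, 60 errors would imply roughly 90 guessers at the start, falling to roughly 30 at the end. About half the sample might well be accurate from the beginning, but nearly a third would still have gone from guessing to knowing. The improvement is too large to belong to a handful of people, although the average curve cannot say whether each learned gradually or suddenly.

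The design also supports reading the climb as learning. The monsters look identical and the culprit's position is random, so players cannot succeed by memorising an appearance or location. Prior instruction makes simple ignorance of the goal less likely, and unlimited viewing means that early errors were not forced by a deadline.

What players learn could be to compare firing and explosion times deliberately, to watch for longer, or to direct attention so that the pairing becomes visible. The result thus supports the claim that picking out a cause among competing candidates is partly an acquired skill, while leaving room for perception to contribute once a player attends to the right events.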